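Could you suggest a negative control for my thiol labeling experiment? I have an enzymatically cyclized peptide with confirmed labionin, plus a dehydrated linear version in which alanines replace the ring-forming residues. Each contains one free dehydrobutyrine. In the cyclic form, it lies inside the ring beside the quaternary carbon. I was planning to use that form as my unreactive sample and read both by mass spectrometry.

Your linear peptide is the likelier negative. Labionin formation can make the neighboring dehydrobutyrine over tenfold more reactive, probably by distorting it, even though the site looks shielded.

Since this is known from just one scaffold, test your pair first. Incubate each at 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Measure the +78.01 Da species at one and five hours. Expect most of the cyclic peptide to convert by the end while the linear one barely changes. Keep the conditions gentle, since forcing them could hide the contrast.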